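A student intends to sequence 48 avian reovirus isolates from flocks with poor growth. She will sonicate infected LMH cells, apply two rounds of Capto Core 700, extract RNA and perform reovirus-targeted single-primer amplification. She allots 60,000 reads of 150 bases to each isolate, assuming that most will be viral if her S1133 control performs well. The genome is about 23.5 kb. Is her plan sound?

**1. What depth might she actually get?**

Host nucleic acid outlasts the resin, so field libraries can be only a few percent viral even when S1133 yields far more. At 3%, mean depth would be 60,000 × 150 × 0.03 ÷ 23,500, or about 11×. That misses a goal of 30× on every segment, so the plan is unsound.

**2. What should she add?**

She should deplete host rRNA before making cDNA. This means annealing DNA probes to chicken ribosomal and mitochondrial RNA, digesting with RNase H, digesting with DNase I, and purifying with 2.2X beads. Part of the gain may come from the last two steps, so she needs the whole procedure. Such lysates then usually give more than half viral reads.

**3. Can she then keep her pool size?**

She might, since 50% would give about 190×, close to the 200× worth trying first. Individual isolates can still yield poorly or assemble incompletely. She should pilot her own depleted isolates, check that all ten segments assemble, and set the pool from those results.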